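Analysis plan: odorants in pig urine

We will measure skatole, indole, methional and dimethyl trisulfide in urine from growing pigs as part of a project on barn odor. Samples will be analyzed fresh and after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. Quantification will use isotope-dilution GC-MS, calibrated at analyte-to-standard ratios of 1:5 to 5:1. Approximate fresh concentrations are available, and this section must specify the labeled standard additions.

The target list includes two sulfur compounds that will pass through an overnight snail-enzyme digestion. Their lack of an obvious conjugation site might suggest leaving their spikes unchanged. In healthy adult human urine, however, this treatment typically raises methional and dimethyl trisulfide around ten- to fifteenfold by an unknown route. Whether pig urine behaves similarly is not established, so our own pilot will set all four additions.

1. We will divide one pig urine into fresh, enzyme-treated and enzyme-free incubated aliquots, and prepare a blank of enzyme in buffer.
2. We will quantify every target, adjusting the spike and repeating any measurement outside calibration.
3. If a target rises without enzyme, we will correct for that or shorten incubation. If the blank is high, we will subtract it or change enzyme. An increase only in treated urine will need no correction.
4. We will calculate each starting spike for digests as measured treated concentration × urine aliquot volume.

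Fresh samples will receive spikes matched to fresh levels. Any increase in the sulfur compounds will be reported as material released or formed by treatment.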